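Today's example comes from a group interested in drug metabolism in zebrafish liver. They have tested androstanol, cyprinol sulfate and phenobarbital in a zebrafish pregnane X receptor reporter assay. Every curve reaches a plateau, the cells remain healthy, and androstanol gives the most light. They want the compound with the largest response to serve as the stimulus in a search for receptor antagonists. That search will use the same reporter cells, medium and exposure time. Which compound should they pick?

Let's recall when a reporter ranking can let you down. It happens when you use it to predict maximal enzyme activity in primary hepatocytes. The active concentrations carry over reasonably well, but the heights may change order. In zebrafish hepatocytes, you would provisionally expect millimolar phenobarbital to give about twice as much testosterone 6β-hydroxylation as androstanol, although fish have no constitutive androstane receptor. Perhaps liver cells clear steroids and bile salts faster, though that hasn't been tested.

Now look at where this group will use its compound. It goes back into the same cells, in the same medium, for the same time, and they will read light again. Whatever those cells do to androstanol is already included in the curve. They have measured exactly the response they care about, so they should pick androstanol.

From here, the work is routine. First, normalize each well's luminescence to its transfection control and express it relative to vehicle.

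Second, fit signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). C is the concentration, EC50 is the concentration giving half the rise, and n is the Hill slope. Confirm that androstanol's lead holds across replicates.

Third, choose a concentration giving about eighty percent of the rise, which is EC50 × 4^(1/n). That provides plenty of signal while still letting an antagonist compete.

Fourth, put vehicle wells and androstanol-only wells on every plate, and add each candidate together with androstanol, keeping the solvent concentration constant.

Fifth, calculate inhibition. Subtract the candidate's signal from the androstanol-only signal, divide by the gap between androstanol alone and vehicle, and multiply by one hundred.

Finally, retest the hits over a range of concentrations, and make sure that they neither kill the cells nor inhibit luciferase itself. You need no hepatocyte experiment to choose the stimulus for this screen.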